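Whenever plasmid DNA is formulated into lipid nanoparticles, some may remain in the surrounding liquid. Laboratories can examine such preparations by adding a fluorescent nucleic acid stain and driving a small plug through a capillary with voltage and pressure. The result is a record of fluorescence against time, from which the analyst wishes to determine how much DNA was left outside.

Use a neutral capillary coating and reversed polarity, beginning near −10 kV with 0.6 psi forward pressure for a 40 cm, 50 µm capillary. With electroosmotic flow suppressed, free plasmid reaches the detector well before the particles and can be measured against matrix-matched standards.

Avoid transferring the positive-voltage, bare-silica procedure that works for mRNA. There, stained particles and plasmid arrive together, so free DNA is either overlooked or overestimated.

Experience across formulations remains narrow. Confirm that the first peak increases both on adding plasmid and on disrupting the particles with propanol.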